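Trimming changes a sample's character whenever the trimmed part is unlike the rest. A retina dissected for flat mounting loses some of its cell-poor margin. The more margin it loses, the higher its average cell density appears, although the total count falls.

Similarly, FALCON-Phase, a program for separating parental genome copies, keeps only the aligned span of each alternative sequence. The discarded ends probably hold structural differences, so the copies seem more alike than they are.

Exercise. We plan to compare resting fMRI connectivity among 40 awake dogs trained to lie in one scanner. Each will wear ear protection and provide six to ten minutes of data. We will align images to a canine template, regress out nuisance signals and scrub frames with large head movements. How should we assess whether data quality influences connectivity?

Solution. Each animal's record is selectively shortened, and a summary of a shortened record can conceal both what was removed and how much. Scrubbed frames match the lost margin and sequence ends. Restless and calm dogs may thus have similar mean motion in their retained frames, making a check on that measure too lenient.

In humans, connectivity can pass that check while depending on frames lost. In dogs this is a suspicion to test. Restoring the discards, as one would for the genome, would restore artefacts, so measure the loss instead. Correlate every connection with mean displacement, scrubbed-frame count and proportion retained, and compare each distribution with its permutation null. Over 95% overlap is a human convention, usable as a provisional target. If any measure fails, revisit denoising or exclusions, judging loss by proportion because scan lengths differ, and repeat all three tests.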